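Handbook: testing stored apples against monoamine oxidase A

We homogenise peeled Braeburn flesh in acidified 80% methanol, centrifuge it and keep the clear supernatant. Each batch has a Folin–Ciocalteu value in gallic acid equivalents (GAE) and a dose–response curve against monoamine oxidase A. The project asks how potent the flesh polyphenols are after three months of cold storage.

Check for protein and separate it before assigning that potency. Clear apple extracts can retain thaumatin-like protein, and the protein fraction itself inhibits this enzyme.

1. Run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE beside sample buffer. A Coomassie band near 33 kDa reveals protein that survived clarification. Confirming its identity requires mass spectrometry.
2. Load 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. This keeps the protein folded for testing. Collect it near 0.6 column volumes.
3. Continue past 1.3 volumes, because polyphenols stick. Release the remainder with 1 mL of 1 M NaOH and neutralise promptly to limit degradation.
4. Confirm that the polyphenol pools lack the band, then remeasure GAE, since their concentrations have changed.
5. Assay crude extract and every pool against matched blanks. Report protein potency in protein units and polyphenol potency in GAE, so each is credited separately.

The evidence covers one cultivar in vitro, so check your own batches. Bound polyphenols may contribute to the protein fraction's activity.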